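How can a real signal be credited to the wrong cell? I've been reading about a genetic driver that marks touch-sensing Merkel cells in mouse skin. In the mouth it can label mostly other cells, possibly descendants of progenitors that used the same gene, and these respond to pressure too. I take from this that a label's meaning must be re-established wherever the cast of candidates changes.

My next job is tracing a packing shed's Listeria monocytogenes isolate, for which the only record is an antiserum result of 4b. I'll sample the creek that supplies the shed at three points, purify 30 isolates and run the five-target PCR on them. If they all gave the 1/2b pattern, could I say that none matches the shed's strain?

I would be carrying a marker rule into unfamiliar territory, as those imagers do when they move from skin to mouth. Creek strains of other serotypes could wear the 1/2b label, and I might dismiss the true source.

Indeed, prs plus LMOf2365_2059 alone isn't confined to 1/2b, 3b and 7. Water also yields ST782, a 4b clone missing LMOf2365_1900, and 1/2a strains with lmo0737 lost and LMOf2365_2059 gained. Repeat gels would look identical. I'll therefore sequence the creek isolates alongside the shed's, and compare core genomes with each other and with serotyped references. Lineage alone won't do, since ST782 shares lineage I with true 1/2b. I need the clone before I enter a serotype or exclude anything.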